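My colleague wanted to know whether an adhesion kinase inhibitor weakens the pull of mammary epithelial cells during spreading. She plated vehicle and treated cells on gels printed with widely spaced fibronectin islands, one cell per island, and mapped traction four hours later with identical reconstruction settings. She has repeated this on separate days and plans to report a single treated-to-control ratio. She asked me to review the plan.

A single ratio can mislead in epithelial sheets. Control traction may fall steeply as the last gaps close while treated cells hold steady, so a drug can appear to lower traction at 80% coverage and raise it at 100%. Here, though, each cell sits alone on its island, and her question concerns spreading. There is no sheet to close, so her plan is sound. She should average by gel and then by day, and report the ratio with its confidence interval as the effect on single spreading cells.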